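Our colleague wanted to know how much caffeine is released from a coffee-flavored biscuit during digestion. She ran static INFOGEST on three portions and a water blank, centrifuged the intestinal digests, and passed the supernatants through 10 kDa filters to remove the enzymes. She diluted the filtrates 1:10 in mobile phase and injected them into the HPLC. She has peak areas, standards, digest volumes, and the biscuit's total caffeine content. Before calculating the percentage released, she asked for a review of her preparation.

Her preparation suits the question, and she can go ahead.

A 10 kDa filtrate causes trouble when it is placed on living Caco-2 monolayers. At 1:10, it can sharply lower their electrical resistance while MTT viability looks normal, and the resulting leak inflates apparent absorption. That work calls for a 3 kDa membrane and a barrier check. Laboratories report mixed results on this, so anyone dosing cells should compare resistance before and after exposure against medium-only wells.

Her filtrates went straight into an HPLC. There is no cell barrier to damage, and the filter only has to keep enzymes and other large material off the column while letting caffeine through. A 10 kDa membrane does that job.

She should finish in the usual way:

1. Build the calibration curve, and confirm that the sample peaks fall within its range.
2. Inspect the water blank at the retention time of caffeine, so that nothing from the digestive fluids is counted as analyte.
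3. Confirm recovery by taking a portion of digest supernatant with a known caffeine addition through the same filter, alongside an unspiked portion. This is a routine check for any sample cleanup.
4. Convert each sample's peak area to a concentration, correct for any blank signal, and multiply by ten to account for the dilution.
5. Multiply that concentration by the digest's liquid volume to obtain the mass released.
6. Calculate the percentage released as 100 × mass released / total caffeine mass in the digested portion.
7. Report the mean and spread of the three digestions, along with the filter cutoff.

She should describe the result as bioaccessible caffeine, meaning the share released and available for absorption. She has no reason to repeat the digestions or buy tighter filters.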